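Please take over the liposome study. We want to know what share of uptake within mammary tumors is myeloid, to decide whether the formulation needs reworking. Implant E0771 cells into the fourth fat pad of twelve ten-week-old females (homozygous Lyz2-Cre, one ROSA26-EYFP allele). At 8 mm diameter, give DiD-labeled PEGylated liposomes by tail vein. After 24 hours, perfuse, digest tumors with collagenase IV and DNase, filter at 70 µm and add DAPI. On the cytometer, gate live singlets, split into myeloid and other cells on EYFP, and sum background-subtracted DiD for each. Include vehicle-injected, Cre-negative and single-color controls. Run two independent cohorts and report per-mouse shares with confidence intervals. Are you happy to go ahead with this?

Your result depends on whether EYFP divides the cells into the two groups you intend. Lyz2-Cre labels most neutrophils and many macrophages, but recombination is incomplete, particularly in monocytes and dendritic cells. ROSA26-EYFP is also fairly dim against the autofluorescence of tumor macrophages. Every missed myeloid cell would be counted as "other", alongside the E0771 cells. Because phagocytes can take up far more liposome per cell, a small missed population could carry much of that group's signal.

As a rough illustration, if myeloid cells hold 80% of the DiD and the reporter captures 60% of their signal, you would report 48%. That could reverse your decision on the formulation. Cre-negative and single-color controls establish background and spillover, but cannot show how many myeloid cells remain unlabeled, and a second cohort would repeat the bias.

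Homozygous Lyz2-Cre mice lack lysozyme M, but that is unlikely to change liposome uptake greatly, and two Cre copies do not guarantee complete labeling. DiD is well separated from EYFP and generally stays with lipid, while perfusion removes most circulating liposomes and vehicle controls account for autofluorescence. Summing the signal is appropriate because it captures both cell number and uptake per cell. Digestion loses extracellular liposomes and recovers cell types unevenly, so the result describes dye associated with recovered live cells. That limits its precision but still serves your decision.

I would go ahead with one change: add an Fc-blocked antibody stain for CD45, CD11b and CD11c, using fluorophores with little overlap with DiD, and define myeloid cells by those markers instead of EYFP. The same mice will then also show how much DiD sits in EYFP-negative myeloid cells. I am fairly confident that EYFP alone risks understating the myeloid share, although I cannot say by how much without that stain.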